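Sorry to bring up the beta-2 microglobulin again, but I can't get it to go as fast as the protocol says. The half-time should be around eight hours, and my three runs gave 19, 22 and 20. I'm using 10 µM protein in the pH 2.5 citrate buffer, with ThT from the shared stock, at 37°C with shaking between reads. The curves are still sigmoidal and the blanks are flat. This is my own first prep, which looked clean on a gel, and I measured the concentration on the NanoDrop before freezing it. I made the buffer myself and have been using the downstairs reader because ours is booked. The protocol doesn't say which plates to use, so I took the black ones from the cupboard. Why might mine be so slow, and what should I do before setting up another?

My best bet is the shaking on the downstairs reader. Half-times of 19, 22 and 20 hours agree well, which suggests your technique is fine and one condition differs from the protocol. These are the candidates, likeliest first.

1. The agitation may be weaker. At pH 2.5, beta-2 microglobulin depends strongly on shaking to break fibrils and create growing ends, and the same setting can mean different things on different readers. Copy the mode, speed, amplitude and time spent shaking from your usual reader's saved method, and check the temperature too.
2. The plate may be different. Black plates come untreated, high-binding and non-binding, and the surface affects nucleation. Ask whoever got eight hours for their exact plate, fill volume and seal, and whether they added a bead.
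3. The buffer may be off. Both pH and ionic strength affect the rate, and titrating sodium citrate with HCl gives much more salt than starting from citric acid. Check the recipe, then measure the pH of the complete mixture with a meter calibrated for the acidic range.
4. You may have less protein than you think, since some can be lost on thawing. Spin a thawed aliquot for ten minutes at top speed and remeasure the supernatant. Use an extinction coefficient of about 20,000 per molar per centimetre, because the NanoDrop's default of one absorbance unit per mg/mL overestimates this protein roughly 1.7-fold.

Those checks take about an hour, so do them first. Then borrow some proven protein and buffer, and run all four combinations of yours and theirs in triplicate, in the right plate and ideally on your usual reader. If everything takes eight hours, it was the reader, the plate or something you just corrected. If the delay follows your buffer, remake it. If it follows your protein, check its mass and that the disulfide has formed, which a routine gel won't establish.

If you have to stay downstairs, try near-continuous shaking. A reproducible 20 hours is also usable for comparisons, provided each plate carries its own control.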